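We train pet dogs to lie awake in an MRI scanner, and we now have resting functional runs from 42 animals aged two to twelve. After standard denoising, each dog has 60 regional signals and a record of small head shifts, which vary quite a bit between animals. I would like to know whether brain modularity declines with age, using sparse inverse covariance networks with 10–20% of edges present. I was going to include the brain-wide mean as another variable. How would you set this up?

Head movement can change fMRI intensity across much of the brain at once, so regional series share an artifact that the global mean partly captures. How you handle that mean matters. Made into another variable in graphical lasso, it does essentially nothing to the link between motion and graph metrics. Regressed out beforehand, it weakens that link.

For each dog, call the mean g. For every regional series x, calculate b = cov(x, g)/var(g), then e = x − mean(x) − b·(g − mean(g)). Estimate the network from those 60 residual series alone.

Adjust each dog's penalty to obtain common densities across roughly 2–50%. Sparse estimation is no safeguard by itself: expect motion sensitivity around 5–25%, including your whole intended range, and little only once graphs are denser.

This guidance rests on limited human evidence, so check it in your dogs. Plot the correlation of modularity with mean framewise displacement against density, with and without regression, and bootstrap dogs to assess the paired difference. Test age with mean displacement and average pairwise correlation as covariates. Present both versions, since removing the global signal can also alter real age differences.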